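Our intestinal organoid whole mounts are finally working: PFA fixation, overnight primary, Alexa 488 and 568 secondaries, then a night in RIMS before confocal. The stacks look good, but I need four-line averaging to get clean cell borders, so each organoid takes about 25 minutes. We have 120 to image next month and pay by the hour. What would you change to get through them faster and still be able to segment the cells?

I'd drop the averaging and denoise computationally, since segmentation tolerates more noise than your eye does.

1. Image three organoids with one, two and four-line averaging. Segment them in Cellpose, with and without denoising, and keep the fastest setting that preserves counts and borders. Single scans should take about six minutes, cutting 50 hours to roughly 13.
2. Recover signal with slightly more laser and a 1.2 Airy unit pinhole, watching for bleaching.
3. Iohexol (Histodenz) in RIMS dims Alexa 488 and possibly 568. Try spare organoids in lower-iohexol OPTIClear (w/v: 32% iohexol, 25% 2,2'-thiodiethanol, 20% N-methylglucamine, pH 7 to 8 with HCl). Switch all 120 if deep borders look clearer at identical settings.
4. Crop tightly and scan bidirectionally. Pixels of 0.3 to 0.5 µm and 1 µm steps usually suffice.
5. Acquire both colours simultaneously if single-stain controls show little bleed-through.

If borders still fail, try a spinning disk, which is much faster but hazier at depth. Either way, queue positions to run during any cheaper overnight hours.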